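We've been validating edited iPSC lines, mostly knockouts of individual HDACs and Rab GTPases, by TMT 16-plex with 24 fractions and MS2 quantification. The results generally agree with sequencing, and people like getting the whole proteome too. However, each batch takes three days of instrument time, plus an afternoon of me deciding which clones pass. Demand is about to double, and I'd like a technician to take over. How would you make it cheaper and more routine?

I'd switch to single-shot, label-free DIA with fixed pass criteria. Sixteen samples would take about a day, without labels or fractionation, and a recent instrument should still give 6,000 to 8,000 proteins. You also lose the TMT ratio compression that makes true knockouts look partial.

Have the technician digest 20 µg per clone by plate-based SP3 and inject about 500 ng on a 60-minute gradient. Include three parental replicates and a pooled QC, with blanks before knockouts that follow expressing samples.

Script the calls on intensity rather than peptide counts, since a true knockout may still yield a few weak unique peptides, or nearly full coverage in a mixed TMT batch. Start with these rules:

- A clone passes if sequencing agrees, run QC is normal, and at least three target-specific peptides are below 5% of parental signal, with enough sensitivity to see that level.
- It fails if multiple specific peptides remain above 20%.
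- It comes to you if results are intermediate, parental signal is weak, or surviving peptides cluster in one region, suggesting a truncated product.

Fix the peptide list for each target once, excluding anything shared between paralogues such as HDAC1/2 or RAB5A/B/C, which would make good clones fail.

For targets too scarce for DIA, use a short PRM run with heavy peptides. Keep fractionated TMT for final clones that need deep characterisation. Before handing over, rerun one or two old batches, including a heterozygote and a confirmed knockout, and tune the thresholds against your own calls.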